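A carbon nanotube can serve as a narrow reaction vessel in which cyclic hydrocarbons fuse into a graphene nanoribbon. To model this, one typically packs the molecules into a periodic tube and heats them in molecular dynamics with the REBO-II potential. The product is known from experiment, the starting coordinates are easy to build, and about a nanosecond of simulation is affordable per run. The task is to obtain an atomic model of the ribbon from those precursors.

With standard parameters, hydrogen stays bound and blocks fusion, and heating beyond 3000 K destabilizes the tube. The C–H bond must therefore be weakened, but only moderately. Hydrogen also caps the ribbon's edges, and without it the carbon tends to curl into cages or inner tubes. Lower the isolated bond energy from 4.53 eV to roughly 3.7–4.0 eV. A cut of 1 eV or more is probably excessive.

1. In the C–H attraction, B·exp(−βr), raise β from 1.4344 to 1.54 Å⁻¹, giving about 3.8 eV. Leave the other parameters alone, and keep all hydrogen so that it can reattach.

2. Check any alternative change by finding the well depth of V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr) with the C–H parameters. Reducing B by 20%, for example, leaves only about 3.2 eV.

3. Load a flexible, periodic (18,0) tube with about 33 guest carbons per nanometer. Add Lennard-Jones interactions between wall and guest carbons, with ε = 0.00284 eV and σ = 3.4 Å.

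4. Run NVT dynamics with a 0.1 fs step and 0.01 ps damping. Heat at 100 K/ps to 3000 K, hold for 1 ns, and minimize.

5. Scan β from 1.50 to 1.57 in steps of 0.01, since the usable window may be only 0.01–0.02 wide. Choose a value giving many hexagons and low nonplanarity, defined as the mean distance of guest atoms from their best-fit plane. Hexagons alone cannot distinguish ribbons from cages.

6. Inspect the product, aiming for nonplanarity of about 0.6–0.8 Å and roughly 0.3 bound hydrogens per guest carbon. Raise β if hydrogen-rich fragments persist, and lower it if bare edges curl or close.

If fusion fails, rerun without hydrogen. Fused rings then identify C–H chemistry as the obstacle.

Sensitivity to packing is untested, so try several arrangements, and rescan for other diameters, loadings, temperatures or durations. The model is tuned to a known product and omits catalysts, so it establishes neither real rates, mechanisms nor a preference for ribbons over inner tubes.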